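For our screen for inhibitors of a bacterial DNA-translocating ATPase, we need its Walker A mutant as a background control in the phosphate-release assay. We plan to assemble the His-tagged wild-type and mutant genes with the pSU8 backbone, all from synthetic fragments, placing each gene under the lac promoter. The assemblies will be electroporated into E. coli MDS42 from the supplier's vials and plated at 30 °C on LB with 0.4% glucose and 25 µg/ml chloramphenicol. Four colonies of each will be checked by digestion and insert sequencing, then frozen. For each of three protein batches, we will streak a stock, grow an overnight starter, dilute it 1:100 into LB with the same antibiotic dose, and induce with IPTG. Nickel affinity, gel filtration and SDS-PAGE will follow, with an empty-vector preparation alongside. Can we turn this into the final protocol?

Our synthetic fragments will be unmethylated, and several kilobases could easily contain an EcoKI site, but MDS42 lacks that restriction system, so the assemblies should survive entry. At a synthesis error rate of around one in 5,000 bases, a 2 kb gene would be correct about two times in three, making four colonies ample. Serious backbone errors would mostly eliminate themselves through failed replication or resistance.

Leaky expression of a DNA translocase could favour inactive wild-type clones. However, pSU8 has a p15A origin, giving only ten to twenty copies, and glucose at 30 °C keeps expression low during cloning. The starters lose that glucose repression, but each batch returns to a sequenced stock, and the 1:100 dilution adds only about five doublings before induction. Takeover seems unlikely without marked toxicity, which nothing here suggests, and this host has no insertion sequences to disrupt the gene. Chloramphenicol at 25 µg/ml is a normal dose for this copy number.

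Yield from the lac promoter may be modest. Still, for a protein of around 80 kDa, 20 nM in a 25 µl well is 40 ng, so even half a milligram would supply over ten thousand wells.

What could mislead the screen is a host ATPase that copurifies. A 0.5% contaminant turning over ten times per second would contribute only 0.5% of the signal from a similarly active translocase. That would matter more if our enzyme proves very slow, but gel filtration reduces such carryover and the empty-vector preparation would reveal it. The same preparation helps us distinguish residual mutant activity from contamination, while the elution profiles should expose gross misfolding of the mutant.

None of these risks looks large enough to justify extra work. We can adopt the plan as the final protocol and order the fragments.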